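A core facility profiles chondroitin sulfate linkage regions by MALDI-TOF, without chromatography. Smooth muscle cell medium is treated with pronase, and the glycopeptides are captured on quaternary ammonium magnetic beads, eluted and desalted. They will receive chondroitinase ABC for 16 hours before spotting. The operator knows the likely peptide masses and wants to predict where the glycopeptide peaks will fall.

Digest the eluate with benzonase before adding chondroitinase, using two hours at 37 °C in pH 8.0 buffer with 2 mM MgCl2, then heat-inactivate and ultrafilter.

The reason starts at the beads, whose positive charge also captures nucleic acids. These inhibit the lyase, so its final cut may remain unmade, whichever instrument follows. Complete trimming leaves 993.2809 Da on the peptide. One surviving disaccharide adds 379.1115 Da, giving a 1372.3924 Da octasaccharide that can dominate. For untreated material, therefore, predict peaks with zero to four extra disaccharides, adding 79.9568 Da per sulfate.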